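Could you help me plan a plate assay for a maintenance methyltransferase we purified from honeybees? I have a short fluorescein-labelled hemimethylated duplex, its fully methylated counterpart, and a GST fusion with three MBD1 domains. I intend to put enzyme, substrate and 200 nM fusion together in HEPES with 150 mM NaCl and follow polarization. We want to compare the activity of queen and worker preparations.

Plan on detecting product at 400 mM NaCl with 1.5 µM fusion. At 150 mM, this protein binds both duplexes about equally, probably through nonspecific electrostatic contacts, so active preparations could look dead. Salt brings out its preference but weakens binding, hence the extra protein. Competitor DNA is an untested substitute.

Results differ among labs, so check your standards before spending enzyme.

1. Prepare each duplex at 10–20 nM in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT.
2. Titrate the fusion to several micromolar at 150, 300 and 400 mM NaCl, and fit both dissociation constants.
3. Choose a salt level that separates the constants widely while fully methylated DNA still nears saturation. Use protein near their geometric mean.
4. Confirm that mixtures containing 0–100% product read linearly after 10–15 minutes.

Salt inhibits DNMT1 and may inhibit your bee enzyme, so run the reaction without NaCl. Then add an equal volume of double-strength detection mix, initially 3 µM fusion in 800 mM NaCl, and verify that this stops methylation.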